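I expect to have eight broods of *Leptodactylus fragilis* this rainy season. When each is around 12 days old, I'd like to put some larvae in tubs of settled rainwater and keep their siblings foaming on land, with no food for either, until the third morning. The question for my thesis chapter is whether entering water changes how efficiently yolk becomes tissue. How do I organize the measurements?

The main thing I need is a view of what is in the guts. After two days in water that looks clean, larvae of this age have lost their visible yolk, are full of brown material and show signs of feces. Their smaller siblings on land still have yolk-packed guts. Quicker yolk use probably drives part of the growth, but the aquatic larvae probably swallow something as well. If that adds tissue, a final weighing would overstate their efficiency.

First, I'll photograph bellies in both groups at the split, then at 6, 12, 24, 36 and 48 hours. Yolk gets one column and other contents get another. With lengths alongside, I can see whether the groups diverge before the brown material arrives.

Second, I'll euthanize a few from each group at each time, separate yolk from body, and dry both to constant mass. Wet mass would include water uptake. Efficiency will be the rise in body dry mass divided by the fall in yolk dry mass.

Third, if material shows up, I'll put gut smears from both groups under the compound microscope. Grit, algae or fibers confined to the tub larvae would demonstrate swallowing, without showing that it helps them grow.

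Fourth, if I see only shapeless matter, I'll rerun with rinsed larvae, one per cup, in sterile-filtered water. No material would point to an outside source. Continued material could be their own waste or microbes they brought along. For an outside source, rinsing and filtering is my first thing to try, followed by another look at the guts.

I'll describe the treatment as the whole move to water, since foam-making effort, crowding and waste all change. Only masses from before any non-yolk contents will enter the efficiency calculation. If none qualify, the chapter will report larger aquatic larvae and list both yolk use and incidental feeding as possible contributors.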